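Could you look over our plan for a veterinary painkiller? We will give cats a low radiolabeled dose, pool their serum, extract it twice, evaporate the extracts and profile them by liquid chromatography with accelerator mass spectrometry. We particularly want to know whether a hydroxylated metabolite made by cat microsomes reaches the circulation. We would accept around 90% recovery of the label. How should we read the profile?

Normally one checks recovery and treats missing peaks as missing metabolites. But recovery follows the label, and an unstable hydroxylated metabolite can circulate yet leave no peak at 90%.

Freeze spare serum before pooling. Split serum spiked with microsomal incubate between one cold precipitation without evaporation and your full preparation, then compare replicate metabolite-to-parent ratios on the same LC-MS. If processing removes it, as I would expect for an unstable metabolite, the full preparation will give lower ratios. Before calling it absent, try LC-MS of the freshly thawed spares, using the short preparation if it preserves the compound.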